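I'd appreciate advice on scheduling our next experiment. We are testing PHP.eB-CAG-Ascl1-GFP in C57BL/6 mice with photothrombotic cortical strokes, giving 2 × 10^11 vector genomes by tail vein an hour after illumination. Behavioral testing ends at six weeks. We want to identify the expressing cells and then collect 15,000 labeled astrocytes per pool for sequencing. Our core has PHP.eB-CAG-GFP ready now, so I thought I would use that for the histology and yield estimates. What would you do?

Piloting with the stock GFP vector is customary, but it assumes that capsid and promoter alone decide which cells are labeled. Injury and cargo can both change the endothelium through which PHP.eB enters. A reporter can light up infarct vessels that are nearly dark with a transcription factor aboard, making a cell type's predicted share wrong by more than tenfold.

Above all, wait for Ascl1-GFP and pilot it in photothrombotic mice, using your full dose by tail vein at one hour. Run the stock vector in lesioned and healthy mice for comparison. Ascl1 may change cell identity, so mark the astrocyte lineage independently of the virus.

Take brains at roughly three days, one week and six weeks. The early samples matter because astrocytic and endothelial expression may be brief.

Pair GFP staining with Ascl1, GFAP, NeuN, CD31, Iba1 and Olig2. Also stain Ly6A, the entry receptor, treating any change as a correlation.

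Keep separate tallies for the lesion core, its rim and contralateral cortex. Report cells per area beside percentages, because treatment may shrink the lesion.

Next, divide 15,000 by the product of green cells recovered per mouse and their astrocyte fraction to get mice per pool. Do this separately for each vector, and verify recovery on the cytometer. If you recovered 25,000 cells and a tenth were astrocytes, for example, you would need six mice.

Finally, look for Ascl1 vector RNA and vector genomes in populations that appear unlabeled. When sequencing, compare like cell types, since whole GFP-positive pools may differ simply in composition.

The evidence for this shift is slim and involves another cargo and promoter, so only your pilot can show what Ascl1 does. Its counts will locate expression, but cannot separate changed entry from silencing, dimmer expression or cell death.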